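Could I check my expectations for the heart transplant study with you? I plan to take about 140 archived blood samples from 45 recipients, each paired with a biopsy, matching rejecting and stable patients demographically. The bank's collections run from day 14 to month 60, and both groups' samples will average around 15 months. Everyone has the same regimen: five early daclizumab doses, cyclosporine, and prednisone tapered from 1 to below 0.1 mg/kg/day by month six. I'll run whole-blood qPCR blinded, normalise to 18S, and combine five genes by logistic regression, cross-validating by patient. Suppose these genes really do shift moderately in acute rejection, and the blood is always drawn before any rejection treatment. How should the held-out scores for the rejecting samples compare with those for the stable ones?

Let's ask what the qPCR sees. It measures each transcript relative to ribosomal RNA across all the blood cells, so it responds to both gene regulation and cell mixture. Prednisone changes both, and early daclizumab affects lymphocytes. If rejecting samples came early and stable ones late, we could get convincing separation from genes that had nothing to do with rejection.

Do we have that imbalance? Both groups average about 15 months on the same regimen, well beyond the taper and induction. Equal means can hide different distributions, but one group would need a large excess of early samples, offset by very late ones. Nothing given suggests that, and we can check by comparing the proportions drawn before month six. Drug exposure should mostly add scatter within both groups. Rejection treatment can't create the signal either, since the blood is drawn first.

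Could the model simply recognise individuals who gave several samples? Holding out whole patients prevents that. With five specified genes and no real association, we would expect held-out scores to overlap almost completely, with an area under the ROC curve near 0.5.

Given real, moderate shifts, we should expect the rejecting samples to score higher on average than the stable ones, with appreciable overlap. An area under the curve of roughly 0.7 to 0.8 would be plausible, depending on the size of the shifts and how much independent information the five genes carry.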